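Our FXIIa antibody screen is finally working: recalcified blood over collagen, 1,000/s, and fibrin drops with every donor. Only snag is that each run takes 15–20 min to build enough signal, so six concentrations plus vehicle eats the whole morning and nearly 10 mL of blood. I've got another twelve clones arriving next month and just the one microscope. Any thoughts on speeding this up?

Run the conditions side by side. With seven or eight channels close together, you can image each every 30 to 60 seconds and finish a whole curve in one 20 minute run. Smaller channels also save blood: at 250 by 60 µm, 1,000/s needs roughly 8 µL/min, so eight lanes use about 1.3 mL plus dead volume. Give each lane its own syringe on a multi-syringe pump, as a shared manifold diverts flow when one lane clots, and recalcify them together just before starting.

To shorten the lag itself, overlay the collagen with tissue factor, starting near 500 pM and titrating until vehicle fibrin builds mainly between four and eight minutes. At this shear, fibrin on immobilised tissue factor can remain partly FXIIa-dependent, so you may keep a good inhibition window. This varies between labs, so check with your current antibody before switching. Alternatively, try a little kaolin in the collagen coating, or drop to about 300/s, which also saves blood. These need rechecking too, since apparent potency may shift.

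I'd also skip full curves for most clones. Rank all twelve by aPTT or FXIIa chromogenic assay, test them under flow at one or two concentrations, and titrate only the best three. Include vehicle and your current antibody in every run, rotate lane positions, and confirm in at least three donors.

If the microscope remains the bottleneck, perfuse on the bench, rinse and fix at a set time, and image later. You lose the kinetics, but endpoint fibrin should do for ranking.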